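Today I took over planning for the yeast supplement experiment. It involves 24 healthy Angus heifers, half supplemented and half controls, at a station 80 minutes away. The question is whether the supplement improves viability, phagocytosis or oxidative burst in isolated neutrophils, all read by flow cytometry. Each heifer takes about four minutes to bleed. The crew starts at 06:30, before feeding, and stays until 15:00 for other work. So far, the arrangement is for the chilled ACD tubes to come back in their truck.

The truck is what I must change. It would deliver blood about ten hours old, and neutrophils undergo apoptosis even when chilled. Viability holds near 90% for three hours but slips to around 80% by six, when oxidative burst is also weakening. By twelve, a third or more of the cells are apoptotic. ACD buys no more time than EDTA.

First, I will fix the start of isolation at 09:30 at the latest, three hours after the first bleed. Taking away 80 minutes for travel, 10 for packing, 10 for handover and 20 for mishaps leaves 60 minutes. All 24 heifers would take 96, so I will sample twelve on each of two mornings, six from each treatment.

Second, I will budget for a courier leaving by 07:40. Bleeding just before the crew leaves would work only if timing relative to feeding stayed constant. My other fallback is isolating at the station.

Third, I will alternate treatments in the chute and log every tube's delay, because measured phagocytosis can shift even inside the window.

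Fourth, I will identify neutrophils with a granulocyte marker and stain with annexin V and propidium iodide. I will exclude only debris by scatter, since tight gates can hide dying cells. Viability is double-negative neutrophils divided by all neutrophils. Dye exclusion alone would count early apoptotic cells as alive.

Fifth, I will fix and report the glucose in the medium, ideally running both none and 7.2 mM. Glucose boosts oxidative burst and might conceal an impairment.

Finally, three hours is a working limit drawn from a few healthy animals. I will rehearse with paired tubes, one processed immediately at the station and one at our longest delay. I will count the individual preparations reaching 80% viability, since a good mean can hide failures. In the experiment itself, I will plot each outcome against delay.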